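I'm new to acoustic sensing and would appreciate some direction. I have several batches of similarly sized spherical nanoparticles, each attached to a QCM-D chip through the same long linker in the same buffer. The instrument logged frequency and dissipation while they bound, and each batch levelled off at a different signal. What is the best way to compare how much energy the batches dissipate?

Fit each binding curve to ΔD = a|Δf|^0.85 and compare the batches by a. Beforehand, choose one overtone, zero both channels just before attachment, and check that logarithmic plots share a slope around 0.85. If their slopes differ, read ΔD at matching |Δf| instead.

Simply dividing ΔD by |Δf| penalizes batches that bind well. With linkers, frequency scales directly with coverage but dissipation lags, leaving a quotient that varies as |Δf|^−0.15. It is still rising at the lowest usable signals, so save linear extrapolation to zero for particles adsorbed straight onto the surface.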